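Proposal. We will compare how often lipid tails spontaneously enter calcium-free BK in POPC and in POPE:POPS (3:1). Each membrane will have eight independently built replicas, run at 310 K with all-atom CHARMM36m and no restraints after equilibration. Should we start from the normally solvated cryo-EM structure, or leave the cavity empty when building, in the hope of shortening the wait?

Review. One might fear that chance placement of lipids will decide the outcome, but eight independent builds will expose that variation.

I also considered whether the starting state could become a trap. A model that cannot rearrange may remain in a state other than the one of interest. In Martini3, this pore can stay hydrated, possibly because an elastic network holds its shape. It then admits little lipid and shows a composition effect that practically vanishes on drying, so such comparisons need an added water-excluded condition.

Your protein has neither coarse-grained beads nor a network. In atomistic simulations, calcium-free BK usually narrows, turns hydrophobic side chains inward and sheds water unassisted. Those steps belong to the spontaneous process that you want to count. Take the first option, solvating normally and letting the pore evolve in both membranes.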